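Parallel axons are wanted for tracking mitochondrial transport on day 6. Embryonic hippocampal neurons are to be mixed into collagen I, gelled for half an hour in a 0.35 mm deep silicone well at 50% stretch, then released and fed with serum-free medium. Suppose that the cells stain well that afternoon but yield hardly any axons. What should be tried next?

Before changing the medium, examine the order of operations: the sample is solidified first and squeezed second. Once a matrix can no longer flow, whatever is lodged in it tends to share its distortion. Cells hurt in this way need not lose their membranes at once.

In this culture, the squeeze comes from the mould shortening around set collagen. That treatment leaves few neurons alive by day 3, probably through transmitted stress. The afternoon stain thus makes a survival problem look like a growth problem, and invites a fruitless search through supplements.

Try earlier release, since timing matters more than the amount of stretch. Let the mould go after about five minutes at room temperature, while the collagen is partly liquid, and then gel for 30 minutes at 37 °C. Three minutes is too soon for good alignment. Confirm survival on day 3 against unstretched gels before booking the transport imaging.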